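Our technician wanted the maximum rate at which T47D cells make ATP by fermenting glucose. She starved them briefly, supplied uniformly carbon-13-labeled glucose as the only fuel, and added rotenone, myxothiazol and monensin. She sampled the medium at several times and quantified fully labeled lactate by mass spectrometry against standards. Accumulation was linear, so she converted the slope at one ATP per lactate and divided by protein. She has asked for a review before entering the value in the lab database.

This drug combination deserves a second look when capacity is inferred from acidification. In that case, cells can give an acid signal even without sugar, and counting every proton as glycolytic may overstate the result. Identically treated glutamine-only and pyruvate-only wells are then needed to show how large the excess might be.

Her rate, however, comes from labeled lactate. Protons of unknown origin cannot add to that measurement, and the label shows that the lactate came from the glucose she supplied. There is no acidification floor in her number, so she needs neither extra wells to estimate one nor a deduction to allow for it.

The ordinary calculation stands. Fermenting one glucose yields two lactates and two net ATP, so the slope in pmol lactate/min equals the rate in pmol ATP/min. Dividing by micrograms of protein completes it, and the linear accumulation supports using a single slope. She can enter the value as calculated, noting the drug concentrations and sampling interval.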